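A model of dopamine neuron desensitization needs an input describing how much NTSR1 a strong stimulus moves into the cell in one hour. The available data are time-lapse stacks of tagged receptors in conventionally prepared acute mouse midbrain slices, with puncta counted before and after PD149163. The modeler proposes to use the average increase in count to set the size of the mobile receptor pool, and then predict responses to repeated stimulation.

Start with what produces a count. Let an undisturbed neuron have S surface receptors and B puncta. Slicing probably releases endogenous peptide, which internalizes a fraction f of those receptors before imaging. If, as a simplification, each internalized receptor contributes k puncta, the baseline is

P₀ = B + kfS.

Agonist then internalizes a fraction a of the remainder. Ignoring recycling, the increase is

ΔP = ka(1 − f)S.

The model needs kaS, so the observed increase falls short by the factor (1 − f). Averaging more slices preserves this bias, and dividing by P₀ adds an inflated denominator. Because f is unknown, it must be reduced at the bench. A reversible antagonist does this by occupying receptors during recovery, while washout and a high agonist concentration keep a large enough for a clear response. The procedure follows.

1. Cut 250 μm slices at 4 °C in carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
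2. Recover in that solution plus **1 μM SR48692** for 30 minutes at 33 °C. Hold at room temperature, keeping the antagonist present until imaging. This is the step that lowers f.
3. Move one slice into drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. Measure P₀, expecting some puncta. Apply 10 μM PD149163 and count vesicle-sized puncta every 15 minutes for an hour, subtracting that slice's P₀. Extend washout if well-labeled membranes respond slowly.
5. Confirm that ΔP is near zero or slightly negative in untreated and continuously blocked slices.
6. Between runs, clean antagonist-exposed parts with 70% ethanol and then water, and replace parts that touched agonist.

The evidence for improvement is qualitative, so measure ΔP without pretreatment as well. Residual antagonist could bias any potency, onset or low-dose parameters in the model. Other receptors need their own validation: delta opioid receptor redistribution after slicing instead requires suppressing electrical activity through ion substitution.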